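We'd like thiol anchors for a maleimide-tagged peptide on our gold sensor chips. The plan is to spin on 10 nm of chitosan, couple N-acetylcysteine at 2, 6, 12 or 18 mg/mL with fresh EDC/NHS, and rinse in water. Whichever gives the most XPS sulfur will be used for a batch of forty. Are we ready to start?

You're choosing by a readout that responds to useful and useless forms alike, and such readouts overstate the useful one. Standard antibody assays for the blood protein ANGPTL3 do this, adding apparently inactive single chains to the active three-chain form.

On your chips, the useful sulfur is free thiol on chitosan. Sulfur bonded to gold is counted too, but offers your maleimide nothing. You could make forty chips with far fewer anchors than you think.

Change the selection rule before starting. Too much thiol seems to lift ultrathin chitosan by binding the metal, so your top scorer may have lost the most coating. Add 4 mg/mL and a buffer-only control, and screen for integrity by ellipsometry and Au 4f. Thinning with rising gold rules a concentration out, and shows up earlier in the series than gold thiolate at 162 eV, which also rules it out. From what remains, use the lowest concentration at which the 164 eV sulfur reaches its plateau.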